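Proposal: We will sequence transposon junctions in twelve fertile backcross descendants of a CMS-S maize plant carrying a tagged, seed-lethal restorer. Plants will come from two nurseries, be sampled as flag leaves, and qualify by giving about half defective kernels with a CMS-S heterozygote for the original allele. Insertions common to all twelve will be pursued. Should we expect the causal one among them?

Review: Yes. Demanding unanimity is risky when individuals can qualify by another route, since one such individual eliminates the right answer. That happens when CMS-S descendants are chosen on fertility alone: mutations at many loci restore pollen, and the cross selects for new ones.

Your entry criterion closes that route. Defective kernels in that cross require a mutation in the same gene, so a plant restored by another locus would give normal kernels and never be sequenced.

Expect the causal insertion in all twelve, along with some linked neighbours. Run the intersection as proposed, separate the neighbours by recombination, and confirm with independent alleles.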